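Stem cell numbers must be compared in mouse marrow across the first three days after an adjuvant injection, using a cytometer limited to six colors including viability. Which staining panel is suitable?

I'd use a near-infrared viability dye, lineage-FITC, c-Kit-APC, Sca-1-PE, CD150-PE-Cy7 and CD48-BV421 (or PerCP-Cy5.5 without a violet laser). Count HSCs as live, lineage-negative, c-Kit⁺ Sca-1⁺ CD150⁺ CD48⁻ singlets.

Don't replace Sca-1 with EPCR (CD201), which HSCs can downregulate within hours of inflammation, mimicking cell loss. Sca-1 can be induced on progenitors, so pilot your adjuvant over the three days, comparing counts with and without the Sca-1 gate. For lineage, use CD3, B220, Gr-1 and Ter119, omitting CD11b because activated HSCs can express it.

Stain about five million cells for 30 minutes on ice, and set Sca-1 and CD150 gates with fluorescence-minus-one controls. Add counting beads and report cells per femur, since adjuvants change marrow cellularity.

Include vehicle controls each day and keep the c-Kit gate generous. c-Kit can dip during acute inflammation, so check its intensity before calling an early drop cell loss.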